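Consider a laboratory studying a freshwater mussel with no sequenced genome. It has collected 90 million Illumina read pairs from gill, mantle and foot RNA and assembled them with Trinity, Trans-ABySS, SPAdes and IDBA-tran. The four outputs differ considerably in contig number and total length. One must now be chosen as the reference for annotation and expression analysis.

Taking the top read-based score seems objective, but the choice of score largely fixes the winner. RSEM-EVAL rewards completeness and, despite a size penalty, tolerates extensive duplication and misassembly. TransRate rewards correct, nonredundant contigs and tolerates fragmentation. Their rankings can be nearly opposite.

Compute both from identical reads, after removing contigs shorter than 200 bases from every candidate. Then measure the competing properties separately. Full-length recovery is shown by complete BUSCOs and by known proteins covered almost entirely by a single contig. Redundancy is shown by duplicated BUSCOs and TransRate's fraction of uncovered bases. Compare redundancy between candidates, since real isoforms and paralogs also contribute.

For the mussel, a reasonable rule is to eliminate clearly fragmented or incomplete assemblies and keep the least redundant of those with similar completeness. Inspect contigs matching unrelated proteins for false joins, and report both scores with the trade-off accepted.

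The rule's effect on downstream accuracy is untested. Findings also vary among laboratories, and the scores sometimes agree, so compare the two rankings on your own data.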